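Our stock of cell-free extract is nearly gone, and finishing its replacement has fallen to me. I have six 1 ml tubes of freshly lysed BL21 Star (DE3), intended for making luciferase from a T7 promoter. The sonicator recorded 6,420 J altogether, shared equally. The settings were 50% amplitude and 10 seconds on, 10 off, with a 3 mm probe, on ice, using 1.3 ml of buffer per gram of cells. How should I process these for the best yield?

I should work out the dose before choosing anything. Energy divided by suspension volume is 6,420 J / 6 ml, or 1,070 J/ml. With these settings, about 270 J/ml is low and about 540 J/ml is best, so these cells received twice what they needed.

That changes my plan. Going by strain, I would spin once and freeze, since BL21 Star normally needs no run-off incubation for T7 expression. But that rule holds at optimal lysis. After this much sonication, the extract is less active, and run-off helps restore it. Perhaps warming and spinning clear away nucleic acids and debris released by harsh lysis, though that explanation is untested.

These are my steps.

1. I will add DTT to 3 mM and clarify at 12,000 × g for 10 minutes at 4°C.
2. I will pool the supernatants and flash-freeze a few aliquots as an untreated reference.
3. I will hold the remainder at 37°C for one hour.
4. I will repeat the spin, take the new supernatant without disturbing the pellet, and flash-freeze it in aliquots.
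5. I will express luciferase with both versions in triplicate at 30°C for 20 hours and measure soluble product. GFP would be convenient, but it can put extracts in a different order.
6. I will divide the treated yield by the untreated yield. A ratio above one, beyond the replicate scatter, means the treatment helped.

I want that reference because the evidence for the rescue is narrow and says more about its direction than its size. I also should not promise a full recovery. For the next batch, I will stop near 540 J/ml and freeze directly after clarification, which is usually the better combination. Both the dose and the treatment will go on the box label.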